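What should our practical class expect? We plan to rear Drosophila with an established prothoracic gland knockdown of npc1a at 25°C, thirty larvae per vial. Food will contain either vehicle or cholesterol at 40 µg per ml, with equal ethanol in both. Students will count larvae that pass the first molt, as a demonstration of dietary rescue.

Solvent effects are the usual worry, but your ethanol is matched.

The subtler issue is taking early progress as evidence of full recovery, when later requirements might still fail. Pancreatic progenitors, for instance, can display the right markers yet make few insulin-producing cells. In flies with broadly reduced ecdysone enzymes, cholesterol often brings just one molt, probably using residual activity, and the larvae then stall.

That false promise requires a fault that cholesterol leaves uncorrected. Yours is npc1a knockdown, a known supply defect in which added cholesterol restores normal development, so here the molt does herald recovery.

Run the class as planned. Expect L1 arrest on vehicle and molting on cholesterol, and let the students report it as rescue.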